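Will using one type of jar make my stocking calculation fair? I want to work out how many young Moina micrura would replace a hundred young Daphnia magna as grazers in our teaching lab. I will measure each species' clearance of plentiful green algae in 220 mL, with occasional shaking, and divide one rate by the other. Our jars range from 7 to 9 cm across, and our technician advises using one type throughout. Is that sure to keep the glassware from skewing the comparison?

Yes, provided fill depth and mixing match too. With mixed jars, the species in the narrower ones would be handicapped, and your replacement number would inherit the error. At equal volume, both species swim and clear algae more slowly in taller, narrower water, even when oxygen and grazer-free algal densities agree. A few centimetres is enough.

Your number will apply to the setup you measured, so compare any replacement jar side by side with the original before switching. Choose the jar your classes will use, and measure both species in it.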